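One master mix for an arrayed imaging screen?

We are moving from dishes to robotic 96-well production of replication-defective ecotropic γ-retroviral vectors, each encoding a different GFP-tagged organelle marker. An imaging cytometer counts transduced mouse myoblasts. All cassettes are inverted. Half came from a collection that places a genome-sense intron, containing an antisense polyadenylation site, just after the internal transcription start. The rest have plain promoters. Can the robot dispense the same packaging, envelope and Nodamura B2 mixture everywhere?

Best answer: Program two reservoirs. Give the plain-promoter constructs B2, and give the intron-bearing constructs the same mass of empty plasmid.

The plain constructs make complementary RNAs, and B2 partly relieves the resulting double-stranded RNA response. The others halt the antisense message before a long duplex can form. In those wells B2 can lower output, so a universal mixture risks handicapping half your collection. Smaller wells and a camera readout do not change that reasoning.

The penalty has a narrow evidence base, so check its magnitude on your robot. Run a representative of each design with both mixtures in three or more independent, matched preparations. Choose target wells in which less than a fifth of cells are green, and calculate units per mL as (green cells ÷ all imaged cells) × cells seeded ÷ mL transferred.

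Also exempt the intron-bearing wells from any rule that rejects nonfluorescent producers, since they should be nearly dark. For constructs that still yield little without B2, look for other splice sites that could interfere, especially on either side of the packaging signal.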